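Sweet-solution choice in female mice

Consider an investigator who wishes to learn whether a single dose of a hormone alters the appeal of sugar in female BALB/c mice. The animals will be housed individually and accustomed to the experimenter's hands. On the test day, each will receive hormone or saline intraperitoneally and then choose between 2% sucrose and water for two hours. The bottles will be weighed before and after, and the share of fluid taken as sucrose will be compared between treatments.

Preference is 100 × sucrose / (sucrose + water), so either bottle can change it. A mouse taking 2 mL of sucrose scores about 98% with 0.05 mL of water, but only 80% with 0.5 mL.

An unfamiliar injection produces a rise in water of about that size in single-housed C57BL/6JRj males, given 10 mL/kg just before a two-hour, dark-phase test with 10% sucrose. Injection stress is the probable explanation, and handling gives no protection. Because the sex, strain and concentration differ here, check for the response before deciding how to prepare the animals.

First, collect three or four stable sessions without injections. Record the fluids separately, subtract the drip from bottles on an empty cage, and watch for corrected volumes below zero.

Next, on a single day, inject half the mice with saline at the planned volume and timing, leaving the others uninjected. Compare their water intake. If injection does not raise it, extended habituation is probably unnecessary.

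If water does rise, allow about two weeks to habituate all the mice. Give saline immediately before sessions on consecutive days, right up to hormone treatment. Daily spacing is workable in the males described above, though it has not been shown to outperform other spacing. Judge progress by water intake on injected days, since neither steady sucrose drinking nor a normal rest day demonstrates habituation. Three successive sessions within the uninjected range make a useful rule of thumb, and injections should continue while water remains high. The final saline sessions become the baseline.

In either case, test the hormone beside a concurrent saline group and analyze each volume before the ratio. A rise in water across all groups calls for further habituation and a retest. Report both volumes with preference, and do not conclude that sugar has lost its appeal when the mice drink as much of it as before.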